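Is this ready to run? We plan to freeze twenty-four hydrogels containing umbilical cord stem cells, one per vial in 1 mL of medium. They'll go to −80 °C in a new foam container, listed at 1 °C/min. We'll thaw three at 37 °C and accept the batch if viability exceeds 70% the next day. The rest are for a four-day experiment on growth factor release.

Your acceptance test looks at the cells before they've had to do what you want from them. Such tests err towards approval, because faults that emerge under sustained demand haven't yet shown. Modellers see this when a urea crystal with automatically generated parameters looks right in a static calculation, then turns disordered once its molecules are given thermal motion.

Your stain is the static check, so you could accept damaged gels and mistake their feeble output for normal biology. Next-day viability can stay high in gels headed for low secretion, stalled growth and delayed death. Cooling too quickly is the likely reason, and containers listed at the same rate can differ about threefold in cooling time.

So hold the batch for now. Log four runs with a probe in a 1 mL dummy vial and your intended load. Aim for about 30 minutes from −10 to −40 °C, adding insulation and remeasuring if it's faster. Then confirm that pilot gels stay viable, multiply and secrete between 24 and 96 hours, alongside unfrozen gels from the same batch.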